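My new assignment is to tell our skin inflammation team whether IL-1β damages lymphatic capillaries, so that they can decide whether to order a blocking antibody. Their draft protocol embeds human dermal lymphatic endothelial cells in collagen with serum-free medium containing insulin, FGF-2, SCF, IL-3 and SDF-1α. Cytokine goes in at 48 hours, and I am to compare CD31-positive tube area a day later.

A quick comparison could report on tube damage in gels that hardly contained tubes. With only those factors, my cells would largely form cords that seem to break up unprovoked.

I need real tubes first. From the moment the collagen sets, I will include forskolin, SB239063 and tubacin at 10 µM each, with IBMX at 100 µM. That should give open, branching networks in two to three days without VEGF-C or phorbol ester. Since support comes from a single laboratory, I will check confocal cross-sections against factors-only gels.

Those drugs could also hide the answer. IL-1β causes no regression in their presence, which might reflect scarce receptors, but they shield blood endothelial tubes from it too. At 48 hours I will therefore keep the drugs in half the gels and withdraw them from the rest, testing IL-1β against vehicle within each half. TNFα and IFNγ at 10 ng/mL each, plus 1 µg/mL thrombin, will show whether I can detect regression. I will fix at 72 hours and only then advise on the antibody.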